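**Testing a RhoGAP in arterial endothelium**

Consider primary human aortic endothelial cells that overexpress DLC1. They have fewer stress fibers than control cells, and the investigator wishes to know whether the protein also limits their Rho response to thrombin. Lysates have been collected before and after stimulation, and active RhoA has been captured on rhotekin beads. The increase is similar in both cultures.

The customary reading is that equal increases mean no inhibition, but this assumes that a local change must register in the cellular total. Endothelial DLC1 can shut down basal Rho activation while bulk RhoA-GTP climbs normally.

The appropriate test combines total internal reflection fluorescence (TIRF) microscopy, which illuminates the cell's underside, with dT-2xrGBD, a probe that accumulates wherever endogenous Rho is active. Express the probe sparingly with GFP-DLC1, GFP alone or the inactive R677E mutant, in equally dense cultures on fibronectin-coated glass. Holding focus and angle steady, record every 10 seconds through a 3-minute baseline and 12 minutes of thrombin exposure.

For each cell, calculate F(t)/F0, the background-corrected footprint mean divided by its baseline average. Compare values at about 2 minutes in at least three independent experiments. Catalytic inhibition flattens the wild-type curve while both controls climb. Footprint tracking, vehicle and an inert membrane marker help exclude shape changes.

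This behavior is documented only sparsely, and under overexpression, so run a pilot first. The conclusion applies to basal Rho, without specifying an isoform or action at adhesions.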